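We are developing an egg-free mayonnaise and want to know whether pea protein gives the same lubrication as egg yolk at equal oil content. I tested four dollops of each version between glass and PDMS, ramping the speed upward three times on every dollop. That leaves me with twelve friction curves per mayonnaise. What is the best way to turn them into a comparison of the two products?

Curves like yours come from rubbing one dollop repeatedly, so each ramp inherits whatever the previous one did. In an emulsion, that may include merging droplets into an oil film that lowers friction. If pea protein and yolk protect droplets differently, averaging all twelve curves confuses initial lubrication with resistance to damage.

Represent each mayonnaise by its four initial ramps, calculating their mean and standard deviation speed by speed. Compare the products at the low-speed peak and at preselected speeds between 2 and 200 mm/s. Look at the raw ramps too, because a local dip may mean that breakdown has already begun.

Make separate means for ramps two and three to judge stability. For each dollop, subtract the third peak friction from the first and divide by the first. Little loss, no peak narrowing and no dip suggest that the emulsion holds up.

This reasoning rests mainly on model cheese spreads, so verify it for mayonnaise. Examine droplets microscopically before and after rubbing, and run plain oil on new pins to see whether the surfaces alone cause similar drift.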